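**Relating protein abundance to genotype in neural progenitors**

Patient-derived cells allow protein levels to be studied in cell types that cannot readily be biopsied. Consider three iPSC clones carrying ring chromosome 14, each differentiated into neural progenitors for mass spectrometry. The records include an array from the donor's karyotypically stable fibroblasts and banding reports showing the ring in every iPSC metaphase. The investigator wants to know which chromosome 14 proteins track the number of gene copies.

The gene counts must come from the cultures that supplied the protein. During iPSC growth, exchanges between sister chromatids can leave rings interlocked or dicentric, and subsequent breakage can remove or duplicate large regions. What remains often still bands as a ring. The donor array and the karyotypes together therefore cannot establish what the progenitors inherited.

Divide each progenitor harvest between protein and DNA extraction. Analyse the DNA on a copy-number array with SNP probes, alongside the donor profile. After calibrating noise and compression against known regions, calculate mean copy number as C = 2 × 2^L, where L is the segment's log2 ratio. A value of −0.62, for example, corresponds to about 1.3 copies. Enter such intermediate values as continuous predictors or omit them, and mark gains separately. Look also for two copies with chromosome-wide homozygosity, which indicates replacement of the ring by a second normal homologue.

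Evidence on ring instability comes from few iPSC donors and does not establish what happens during differentiation. Arraying both the starting cells and the progenitors shows whether a particular culture changed.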